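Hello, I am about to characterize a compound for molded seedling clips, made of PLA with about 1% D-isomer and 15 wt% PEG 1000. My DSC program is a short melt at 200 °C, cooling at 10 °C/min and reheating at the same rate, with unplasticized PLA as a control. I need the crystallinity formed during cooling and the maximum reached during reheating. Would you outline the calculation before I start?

The choice that matters most is the enthalpy for the cooling scan. Expect your blend to peak below 100 °C and to release a little heat just before it melts. Those signs correctly point to α′ in your control, but your blend crystallizes as α on cooling. Since α′ has the lower melting enthalpy, choosing it would put your cooling result roughly 30% above its proper value. It could also make PEG appear to lift the reheating maximum.

1. Give the two scans separate starting assignments. If the blend has no cold-crystallization peak, take α for cooling and α′ for whatever is gained on reheating. The late exotherm probably comes from a small amount of α′ that grows during heating and then converts. Take α′ for both scans of the control.

2. Verify the cooled state. Run the cooling program on another specimen, take it out without reheating and record its X-ray pattern at room temperature. Prepare references by crystallizing neat PLA at about 85 °C for α′ and 140 °C for α. Compare the (110)/(200) and (203) positions and adopt the form that matches. If the pattern is mixed or you cannot get one, calculate both ways and quote the pair as limits.

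3. Calculate the cooling crystallinity. Extrapolate the melt baseline and integrate from the melt to T, in °C. Divide the blend's heat by 0.85 to put it on a PLA basis. Then divide by Δhα = 45.7 + 0.74T − 0.0011T² or Δhα′ = 20.9 + 0.74T − 0.0011T², in J/g.

4. Estimate the reheating gain. Integrate the heating scan between T and the melt in the same way. Hold the α fraction from cooling fixed, subtract that fraction times Δhα, and divide the remaining heat by Δhα′. Add the two fractions and follow the total up to the exotherm. This bookkeeping is practical, though nobody has established how accurate its amounts are.

Prepare the extra specimen in your first session, and once it matches α, report the α-based cooling value with the reheating maximum marked as an estimate.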